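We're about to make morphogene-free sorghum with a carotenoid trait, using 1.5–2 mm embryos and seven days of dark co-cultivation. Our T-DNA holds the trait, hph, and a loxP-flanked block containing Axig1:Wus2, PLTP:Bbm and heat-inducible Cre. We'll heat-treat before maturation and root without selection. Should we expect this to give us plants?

Getting morphogene-free plants from a weak Wus2 cassette raises the question of which cell must respond to it. A low output can fail when it has to stimulate other cells. With trait and morphogenes in separate cultures, Axig1:Wus2 can yield nothing, probably because trait-only cells get too little WUS from their neighbours.

Your genes share one T-DNA, however. The cell receiving the trait makes its own WUS, and loses the gene only after it has done its work. That is the setting in which Axig1 is sufficient.

So yes, expect plants, in numbers that depend on genotype and excision efficiency. Keep the construct, apply the heat treatment as planned, and confirm trait presence and excision by your routine PCR.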